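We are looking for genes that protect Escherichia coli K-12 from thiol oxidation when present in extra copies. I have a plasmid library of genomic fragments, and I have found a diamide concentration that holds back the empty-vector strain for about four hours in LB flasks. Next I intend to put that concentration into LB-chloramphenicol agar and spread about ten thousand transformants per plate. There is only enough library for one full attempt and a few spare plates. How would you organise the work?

Your concentration comes from flasks that paused and then recovered. That recovery may simply mark the point at which the population had consumed the diamide. A transformant sitting alone on agar faces a supply renewed by diffusion, and may never grow at that level even with a helpful plasmid.

Spend the spare plates on finding the agar dose. Prepare them fresh with no diamide and with 1/40, 1/20, 1/10, 3/20 and 1/5 of the flask concentration. The roughly tenfold reduction comes from heat-shocked Bacillus subtilis and may differ in E. coli, so run the series with empty-vector cells first and extend it as needed. Then test a little library around their cutoff, keeping the recovery period, chloramphenicol and ten thousand cells per plate unchanged.

Use the level at which library colonies stay discrete and free of satellites for about 40 hours. Expect a narrow window. If only diamide-free plates grow, lower the dose instead of waiting longer.

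After the full selection, restreak picks without diamide, move their plasmids into fresh cells, and compare liquid recovery times with the empty vector.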